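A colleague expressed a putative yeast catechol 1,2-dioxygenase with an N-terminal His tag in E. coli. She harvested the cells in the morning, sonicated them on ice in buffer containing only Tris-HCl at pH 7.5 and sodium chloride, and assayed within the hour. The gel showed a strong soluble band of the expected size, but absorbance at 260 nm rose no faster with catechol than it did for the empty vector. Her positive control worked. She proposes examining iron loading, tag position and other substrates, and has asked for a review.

Her proposal is sound. A soluble but inactive catechol dioxygenase can be a handling artifact when the lysis buffer contains Roche cOmplete EDTA-free protease inhibitor or EDTA, either of which can remove most of the activity. Freezing the extract or keeping it overnight can also mislead. Her buffer held only Tris and salt, however, and she assayed fresh material within the hour. Those causes are absent, so she has no reason to repeat the lysis before moving on.

She should begin with iron loading, because a protein can be soluble while lacking its metal. She can express it in iron-supplemented medium and see whether activity appears. In parallel, she should move or remove the tag and try related substrates, including hydroxyquinol. Cleavage of hydroxyquinol would not by itself overturn the annotation, since some catechol dioxygenases accept both compounds.

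Each new preparation should be assayed fresh with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, alongside the same controls. The work can go ahead as she planned it.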